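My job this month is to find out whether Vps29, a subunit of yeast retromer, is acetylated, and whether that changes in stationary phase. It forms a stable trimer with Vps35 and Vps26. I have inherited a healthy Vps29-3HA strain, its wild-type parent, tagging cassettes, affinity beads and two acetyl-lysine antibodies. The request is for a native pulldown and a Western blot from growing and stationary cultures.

The HA strain is tempting, but I could not interpret a blank blot from it. A terminal tag can suppress the very modification I am looking for. C-terminal GFP does this to acetylation of the septin Shs1, and apparently so does an epitope of only 3 kDa. Healthy cells and an assembled trimer would not rule that out. So Vps29 stays untagged, and I will bring it down through a partner. If I manage only one preparation, it must be that one.

1. I will tag Vps35 with GFP in the parent strain. That fusion should run far above Vps29, though I must check that it recovers Vps29 well.
2. I will lyse both cultures under native conditions and find washes that keep the trimer together. Septins tolerate 300 mM sodium acetate with 0.5% NP-40, but retromer needs its own test.
3. I will split each eluate between a silver stain and blots, checking on a real gel that Vps29 runs clear of other bands.
4. I will confirm the band by mass spectrometry, or by its loss when VPS29 is deleted.
5. I will probe with both antibodies, because each may see sites that the other misses. A blank Vps35-GFP band will settle nothing.
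6. For each growth phase, I will calculate the acetyl signal at the native Vps29 band divided by the amount of Vps29 recovered.

Vps29 may turn out to tolerate HA. The warning rests on unquantified blots of a single protein, with no known mechanism, and a tag on Vps35 could have effects too. Before anyone uses the inherited strain for acetylation work, I will compare its normalized signal with that of untagged Vps29. If no partner works as bait, I will look for an antibody against native Vps29 or compare tags at different positions.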